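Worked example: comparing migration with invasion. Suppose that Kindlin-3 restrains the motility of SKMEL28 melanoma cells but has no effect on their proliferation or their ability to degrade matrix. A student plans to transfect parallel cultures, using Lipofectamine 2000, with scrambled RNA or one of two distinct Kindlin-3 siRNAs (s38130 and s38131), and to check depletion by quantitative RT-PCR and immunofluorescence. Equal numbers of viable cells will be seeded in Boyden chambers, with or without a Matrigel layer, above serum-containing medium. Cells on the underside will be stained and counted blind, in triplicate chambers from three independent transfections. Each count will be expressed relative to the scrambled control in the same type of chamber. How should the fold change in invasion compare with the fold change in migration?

To reach the underside of a coated filter, a cell must both get through the Matrigel and move through the pores. The invasion count therefore depends on motility too. Matrigel lowers the absolute counts, but if it passes a similar fraction of cells in each group, that factor cancels when you normalise to the scrambled control in the same chamber type.

The cancellation could fail if a thick gel made degradation the only limiting step, which would shrink the invasion effect. With a standard thin coating, however, motility still contributes strongly. Conversely, a long incubation could deplete the cells above the uncoated filter and compress the migration effect, but that requires a large fraction to cross, and an ordinary endpoint before the plateau avoids it. Nothing in the plan suggests either problem.

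You should expect both siRNAs to raise migration and invasion by roughly the same factor. If migration doubles, for example, invasion should approximately double, giving an invasion-to-migration ratio of fold changes near one. The rise in invasion would be explained by greater motility and would not be evidence of increased matrix degradation.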